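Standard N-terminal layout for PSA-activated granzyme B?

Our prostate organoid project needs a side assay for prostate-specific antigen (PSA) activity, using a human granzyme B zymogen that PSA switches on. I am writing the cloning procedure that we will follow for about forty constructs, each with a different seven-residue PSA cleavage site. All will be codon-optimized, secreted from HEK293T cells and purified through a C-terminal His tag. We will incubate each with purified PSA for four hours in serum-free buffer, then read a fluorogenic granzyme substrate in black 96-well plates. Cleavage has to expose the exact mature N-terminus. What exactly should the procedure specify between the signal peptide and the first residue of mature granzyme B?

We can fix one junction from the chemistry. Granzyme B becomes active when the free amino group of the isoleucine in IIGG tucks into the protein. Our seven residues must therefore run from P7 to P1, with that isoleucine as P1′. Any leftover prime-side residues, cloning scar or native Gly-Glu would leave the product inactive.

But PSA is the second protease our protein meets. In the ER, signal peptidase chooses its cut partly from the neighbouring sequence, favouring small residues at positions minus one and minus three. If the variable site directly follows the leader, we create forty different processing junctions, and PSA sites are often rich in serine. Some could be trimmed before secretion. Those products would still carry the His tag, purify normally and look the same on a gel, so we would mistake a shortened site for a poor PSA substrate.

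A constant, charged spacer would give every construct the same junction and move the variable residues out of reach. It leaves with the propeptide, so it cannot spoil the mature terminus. Our assay allows only four hours with PSA, so we need protein that is both well made and readily activated. Could the choice of spacer affect that? Together with the site, it replaces the natural propeptide, and we have been assuming that a propeptide merely covers the isoleucine.

The activation chemistry gives no hint of where that assumption fails. What follows was observed experimentally and could not have been predicted. Granzyme B carrying just a PSA site tends to be poorly expressed and can remain inactive after an incubation as long as ours. Placing trypsinogen's acidic enterokinase propeptide, DDDDK, before the site improves both yield and activation. The mechanism is unknown and the evidence sparse, so we cannot count on an arbitrary charged linker doing the same.

We should specify signal peptide, DDDDK, the seven residues as P7 to P1, then IIGG with nothing between. Without that propeptide, we risk rejecting good sites because of their scaffold. We will first express one construct and read it with and without PSA at four hours, before copying the layout forty times.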